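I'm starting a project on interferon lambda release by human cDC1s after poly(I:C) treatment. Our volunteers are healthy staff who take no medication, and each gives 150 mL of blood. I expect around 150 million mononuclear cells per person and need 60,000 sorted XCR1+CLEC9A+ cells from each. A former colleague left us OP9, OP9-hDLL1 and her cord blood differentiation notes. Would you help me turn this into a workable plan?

The conventional route, probably the one in her notes, expands progenitors in cytokines and then moves them onto OP9/OP9-hDLL1. With non-mobilized adults, the expansion can fail outright and that stroma can give a meager harvest. You will have only about 22,000 progenitors per person to risk.

Obtain human bone marrow mesenchymal stromal cells (MSCs) to replace the parental OP9, and seed directly. That substitution should give roughly ten times as many live cells, around 100 per progenitor, with a greater percentage resembling cDC1s. The MSCs probably sustain growth while OP9-hDLL1 provides Notch signaling.

1. On the day before the draw, detach both feeders with 0.05% trypsin. Give the MSCs 16 Gy and the OP9-hDLL1 30 Gy.
2. Dispense 2,250 MSCs plus 750 OP9-hDLL1 into each round-bottom well of a 96-well plate, in IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
3. At 24 hours, rinse off loose feeders gently. Sort CD3−CD19−CD34+c-KIT+ cells and immediately seed 1,000 per well.
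4. Include 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF.
5. Renew half the medium, with cytokines, every six or seven days.
6. Treat your first donor as a pilot, sampling between days 14 and 21 to choose a harvest day. Include OP9/OP9-hDLL1 wells as a check, because support for this recipe comes from one laboratory and results elsewhere are mixed.
7. Measure XCR1+CLEC9A+ yield specifically, as it will be lower than the broad cDC1-like count. Avoid gating on CD141 alone, which also captures CD14+ cells.
8. Divide 60,000 by the product of that yield per progenitor and your sort recovery. Hypothetical values of 8 and 0.5 would call for 15,000 progenitors, or 15 wells.

Sort before adding poly(I:C), so that accompanying cDC2-like cells cannot contribute to your readout.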